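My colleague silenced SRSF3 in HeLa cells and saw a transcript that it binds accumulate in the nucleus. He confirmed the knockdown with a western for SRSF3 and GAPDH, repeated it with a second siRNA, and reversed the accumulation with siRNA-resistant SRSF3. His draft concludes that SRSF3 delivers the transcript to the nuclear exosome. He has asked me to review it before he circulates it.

The draft risks crediting direct delivery with an effect that could come largely, or entirely, from missing decay factors. HeLa cells depleted of SRSF3 also lose RBM7, ZCCHC8 and MTR4, the NEXT complex that feeds RNA to the exosome. His western cannot reveal this. The second siRNA and the rescue address off-target effects, but both would work equally well if SRSF3 merely maintained NEXT. Binding does not decide the matter either.

The essential revision is to reprobe every sample for the three NEXT proteins and RRP40, alongside SRSF3 and GAPDH. He should include a titration of control lysate, since the size of the loss is unsettled and weak antibodies can exaggerate it. He should also measure a promoter upstream transcript in nuclear RNA, using RRP40 depletion as a positive control. A parallel rise would suggest broadly impaired decay.

For now, he should write, "SRSF3 promotes turnover of this transcript, either directly or by sustaining NEXT, and both routes may contribute." Slower decay of a binding-site mutant in undepleted cells would support a stronger claim.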